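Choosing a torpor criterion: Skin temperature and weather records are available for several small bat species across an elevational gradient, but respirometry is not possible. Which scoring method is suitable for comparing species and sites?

I'd use the Willis (2007) equation, which estimates a torpor threshold from body mass and ambient temperature, giving every species and site the same rule without respirometry.

1. Calculate thresholds from each bat's mass and roost temperature, or elevation-corrected weather data. Expect roughly 31–33°C.
2. The equation predicts body temperature, so allow about 2°C for cooler skin, and require 20–30 minutes below threshold.
3. Rerun with thresholds 2°C higher and lower, because skin reads further below core in the cold and could exaggerate an elevation effect.

If tag attachment varies a lot, use each bat's active temperature minus 3°C, taken from warm plateaus before confirmed departures. At cool sites, skin can read low even at emergence, hiding torpor. In that case, try each bat's 80th percentile of all readings minus 3°C throughout. It's unvalidated, so check that the percentile falls among warm readings. A fixed 25°C cutoff suits deep torpor but misses shallow bouts. Report depth alongside duration, and flag periods when warm roosts could mask torpor.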